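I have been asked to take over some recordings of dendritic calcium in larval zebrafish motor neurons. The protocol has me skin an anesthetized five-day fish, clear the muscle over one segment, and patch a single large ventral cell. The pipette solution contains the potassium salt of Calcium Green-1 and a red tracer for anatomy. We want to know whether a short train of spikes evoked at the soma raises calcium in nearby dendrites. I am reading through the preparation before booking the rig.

A hasty verdict would wrongly reject this preparation for disturbing the muscle. That objection applies when AM dye is bathed over the trunk, where digging may cut the axons thought to take it up and let interneurons load. My indicator goes straight from the pipette into one soma, and this salt does not cross intact membranes. Opening the muscle costs me no labeling selectivity, and the electrode needs the access. I will dissect as written, let the cell fill, confirm its anatomy and image the evoked responses.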